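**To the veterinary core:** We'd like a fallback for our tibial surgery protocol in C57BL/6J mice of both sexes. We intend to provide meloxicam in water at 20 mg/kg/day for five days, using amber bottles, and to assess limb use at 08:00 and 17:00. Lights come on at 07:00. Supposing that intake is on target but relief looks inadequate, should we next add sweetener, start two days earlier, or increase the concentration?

**Reply:** All three options supply more drug while leaving its timing to the animal. When the body disposes of a compound within hours, extra intake does little for a long interval without it. Doubling the starting level buys only one more half-life, at the price of a doubled peak.

For meloxicam in mice, that extra time is about 2.3 hours, against a whole light phase of sparse drinking. Your morning assessment will follow the night's intake, whereas by 17:00 levels will usually be below the estimated therapeutic range. Poor limb use then might reflect that gap, and reading it as too small a daily dose would lead you to harm the mice. Sweetener doesn't prevent the trough, and earlier doses will be long gone.

Please change the starting regimen as well as the fallback. Even at target intake it doesn't provide continuous levels, and five days can cause gastrointestinal inflammation and serious illness, with females worst affected. Normal nesting and grimace scores won't exclude that injury.

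We suggest separate perioperative cover followed by carprofen, whose efficacy we would need to confirm for tibial surgery. We can check plasma at both light transitions, early and late in the course, and agree on rescue analgesia beforehand. Reserve meloxicam for brief needs, counting on about six hours from one 5 mg/kg subcutaneous injection.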